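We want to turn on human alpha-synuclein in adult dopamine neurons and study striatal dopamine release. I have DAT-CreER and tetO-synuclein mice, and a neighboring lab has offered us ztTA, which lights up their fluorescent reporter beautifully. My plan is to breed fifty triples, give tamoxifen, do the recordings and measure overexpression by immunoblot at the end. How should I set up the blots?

Run them before breeding the fifty. A converter that drives a reporter well can fail completely with new partners. With neuronal CreER and tetO-APP, ztTA can add no detectable protein, while ROSA-LNL-tTA roughly doubles or triples total APP. That makes ROSA-LNL-tTA a sensible first candidate, but the evidence is slim and may not transfer to synuclein, so pilot both if you can.

Use about four mice per group: nontransgenic, responder alone, converter plus responder, and heterozygous triples with and without tamoxifen. Induce at eight weeks with a regimen checked for tolerability, then collect striatum and ventral midbrain two weeks later.

First probe with a human-specific synuclein antibody, including a positive lysate. Stain sections too, since bulk tissue dilutes dopamine neurons. Then use an antibody recognizing both species, with a dilution series, and divide each synuclein/GAPDH ratio by the nontransgenic mean. A value of 1 means no measurable increase. Untreated triples reveal leak.

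If human protein is missing, check excision and tTA transcripts or switch converters. Expand only a cross that expresses.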